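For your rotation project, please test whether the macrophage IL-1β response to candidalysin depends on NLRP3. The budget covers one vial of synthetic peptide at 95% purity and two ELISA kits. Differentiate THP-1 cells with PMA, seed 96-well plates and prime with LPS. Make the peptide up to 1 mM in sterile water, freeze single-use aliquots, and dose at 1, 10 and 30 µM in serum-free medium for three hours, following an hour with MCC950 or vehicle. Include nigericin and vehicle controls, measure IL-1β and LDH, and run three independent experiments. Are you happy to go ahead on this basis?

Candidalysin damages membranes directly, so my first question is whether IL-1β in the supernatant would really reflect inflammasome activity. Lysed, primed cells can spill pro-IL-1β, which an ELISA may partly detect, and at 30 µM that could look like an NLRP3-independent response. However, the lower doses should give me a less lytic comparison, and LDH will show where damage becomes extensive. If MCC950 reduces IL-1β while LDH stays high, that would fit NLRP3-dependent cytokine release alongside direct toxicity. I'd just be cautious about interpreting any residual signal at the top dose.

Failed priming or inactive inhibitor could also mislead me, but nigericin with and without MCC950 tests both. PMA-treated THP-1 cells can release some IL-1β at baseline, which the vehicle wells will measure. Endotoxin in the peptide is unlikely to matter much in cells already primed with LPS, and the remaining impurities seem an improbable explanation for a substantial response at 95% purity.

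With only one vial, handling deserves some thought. The peptide is hydrophobic, so would the cells receive a solution or a suspension? That matters because engulfed particles can activate NLRP3 themselves, and MCC950 would block that response convincingly. Sequence alone cannot settle solubility. Limited experimental evidence suggests that candidalysin in water can remain as microparticles, which lower its potency and may create an NLRP3 dependence that the dissolved peptide lacks. Adding a little DMSO afterwards does not clear them. Laboratories' results are mixed, so I need to check our own material.

I'd change the stock before starting. I'll dissolve the dry powder at 1 mM in neat DMSO and dose at roughly 0.1 to 10 µM, with 1% DMSO in every well, including the vehicle wells that will show whether the cells tolerate it. I'll examine the working dilutions at 200× beside vehicle, and once they are free of visible particles, run the three experiments with MCC950, nigericin and LDH as planned.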